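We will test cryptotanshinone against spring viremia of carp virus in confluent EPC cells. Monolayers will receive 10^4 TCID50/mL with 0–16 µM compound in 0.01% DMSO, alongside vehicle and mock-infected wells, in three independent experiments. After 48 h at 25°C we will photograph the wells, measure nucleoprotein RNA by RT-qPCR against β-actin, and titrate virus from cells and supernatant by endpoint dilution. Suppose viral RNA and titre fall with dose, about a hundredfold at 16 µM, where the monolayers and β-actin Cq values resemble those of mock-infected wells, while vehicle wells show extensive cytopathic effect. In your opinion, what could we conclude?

Consider what an EPC cell goes through in the 16 µM well. A lipophilic compound enters it quickly and stays for two days, while the cell sits contact-inhibited at a comfortable 25°C with negligible DMSO. Any virus that enters depends on the cell's ribosomes, energy and membranes through several rounds of replication. Cryptotanshinone is a quinone that can disturb redox balance and signalling, so could the cell simply be too sick to make virus?

To explain a hundredfold fall through cell loss, nearly the whole monolayer would have to go. A severe, sustained shutdown of metabolism should also show by 48 h as rounding, detachment or loss of β-actin RNA. Your cells instead remain attached, look like mock-infected cells and give similar raw β-actin Cq values, while their untreated neighbours are being destroyed. Milder stress could escape those measures, but it is an unlikely explanation for so large an effect, and growth arrest matters little to cells that are already confluent. A viability assay on uninfected, treated cells would put a number on the safety margin.

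The compound also travels with the harvested virus and could protect the cells used for titration. However, serial dilution leaves them with a tiny fraction of the active dose near the endpoint, and viral RNA, which is measured independently of that step, falls too.

I would conclude that cryptotanshinone inhibits SVCV multiplication in EPC cells in a dose-dependent way, reducing infectious yield by about two logs at a nominal 16 µM and protecting the monolayer without evident toxicity. The experiment leaves open whether it acts on the virion, entry, replication or a host pathway, and whether it would work in fish. Time-of-addition experiments would be the natural next step.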